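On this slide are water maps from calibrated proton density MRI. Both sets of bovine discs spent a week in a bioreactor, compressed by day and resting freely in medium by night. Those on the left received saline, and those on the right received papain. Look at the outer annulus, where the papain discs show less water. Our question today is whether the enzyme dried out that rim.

You cannot tell yet, because both sets were cultured. The saline rim may have soaked up medium while the papain rim stayed about where it began. A scanner would show that gap just as a balance would.

So randomly reserve discs from the same animals, scan them on dissection day with identical settings, and compare each cultured rim with those. Saline above fresh means swelling, papain below fresh supports drying, and you may find both. Reports of such swelling are mixed, so test your own bioreactor's controls against fresh discs.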